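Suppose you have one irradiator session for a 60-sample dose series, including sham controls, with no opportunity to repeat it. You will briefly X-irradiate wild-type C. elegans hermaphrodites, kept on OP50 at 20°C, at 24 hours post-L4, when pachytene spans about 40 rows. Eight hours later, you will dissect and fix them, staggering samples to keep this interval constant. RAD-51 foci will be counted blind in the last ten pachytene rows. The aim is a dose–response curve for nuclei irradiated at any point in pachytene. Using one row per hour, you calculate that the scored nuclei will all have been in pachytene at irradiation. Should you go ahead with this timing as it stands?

I'll be counting RAD-51 still bound at damage sites, in whichever nuclei occupy roughly rows 31 to 40 at fixation. At one row per hour, those nuclei were in rows 23 to 32 when irradiated, comfortably inside pachytene.

Could nuclei damaged before pachytene supply the same foci? They would have to travel over 30 rows in eight hours, nearly four times my assumed speed. The rate is approximate, but wild-type young adults at 20°C give me no reason to expect that much error. If irradiation slows progression, the scored nuclei simply started nearer the scoring zone. They represent the later half of pachytene, which is fine, since exposure anywhere within the stage meets my aim.

Programmed meiotic breaks also produce RAD-51 foci, but these have largely cleared by the last rows, and the shams measure what remains. Conversely, a low count could reflect completed repair or a failure to load RAD-51. Wild-type pachytene nuclei do load it after irradiation, and staggering gives every sample the same repair time. My curve will describe foci remaining at eight hours, which is a legitimate dose response.

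Apoptosis could also lower counts by removing heavily damaged nuclei, perhaps flattening the top of the curve. That comes with scoring late pachytene in wild type hours after exposure, and would matter most if I were converting foci into initial break numbers. Could the losses draw earlier nuclei into my window? They would have to remove more than twenty extra rows' worth in eight hours, over half the pachytene region, which is implausible.

Even with only one session, I see little risk of scoring nuclei that were outside pachytene at exposure. I'll go ahead with the timing as it stands.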